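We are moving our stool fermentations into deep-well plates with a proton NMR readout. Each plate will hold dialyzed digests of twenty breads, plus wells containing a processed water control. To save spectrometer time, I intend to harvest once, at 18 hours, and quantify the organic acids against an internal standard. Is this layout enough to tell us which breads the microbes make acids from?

Add a harvest immediately after inoculation. Bread acids may survive dialysis, and NMR cannot distinguish them from the same acids made by your microbes. A well can finish above the water control even while losing acid.

Withdraw an aliquot from every well, pellet the cells at once and freeze the supernatant. Quantify both harvests identically, then compute (final − initial) for each bread minus (final − initial) for the control. Keep separate baselines for all twenty breads. Little is known about which foods retain acids, and these first spectra will show whether yours do.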